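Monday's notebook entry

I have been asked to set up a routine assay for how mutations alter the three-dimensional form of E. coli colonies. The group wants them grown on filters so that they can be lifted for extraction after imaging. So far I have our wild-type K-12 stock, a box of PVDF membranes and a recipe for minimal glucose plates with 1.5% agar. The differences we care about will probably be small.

To see small differences, I need genetically identical colonies to look alike. What could prevent that? My instinct says that agar this stiff rules out swimming, but the cells will be on top of the membrane. They can still move there, perhaps in a film of liquid, and that makes colonies uneven in ways that change from one to the next.

So my first job is a ΔfliC parent. With flagellin gone, I should get repeatable, axially symmetric mounds. Every mutant and fluorescent reporter will descend from it, and it will be the reference in each run. I see no reason to remove the phase-variable genes flu and fimA too. Reproducibility does not require it, and I might alter the very shape I am measuring.

I don't know how much scatter this removes, and support for it comes from a narrow set of conditions. I will grow the original stock and the deletion from separated single cells, then inspect outlines, directional height profiles and replicate overlays at 24 hours. Any project about motility or flagella-dependent architecture will need a different design.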